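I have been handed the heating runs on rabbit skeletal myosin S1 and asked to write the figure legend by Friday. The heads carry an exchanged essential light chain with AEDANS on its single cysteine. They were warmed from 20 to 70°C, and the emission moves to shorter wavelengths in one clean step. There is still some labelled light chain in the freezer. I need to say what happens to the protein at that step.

My reflex is to write that the dye gets buried in denatured protein, but that assumes release would shift it red. This chain can emit bluer free than bound, roughly 486 against 491 nm. I will thaw the spare chain and compare its spectrum with unheated S1 in the same buffer, exciting at 365 nm, then heat it alone. If it starts bluer and shows no step, my legend will say probable release as the regulatory domain melts. Evidence for that direction is thin, so my own spectra must decide. If they match, release alone cannot be the answer.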